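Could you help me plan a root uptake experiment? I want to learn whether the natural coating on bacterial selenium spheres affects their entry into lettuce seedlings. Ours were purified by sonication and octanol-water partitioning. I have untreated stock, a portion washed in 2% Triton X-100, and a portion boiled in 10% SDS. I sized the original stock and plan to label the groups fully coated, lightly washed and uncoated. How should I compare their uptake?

First establish what each group contains, or you could attribute an effect of clumping to the coating. Triton takes off less of the lipid-rich coat but can aggregate particles more than boiling SDS. SDS-boiled particles are not bare, and their diameter sometimes holds and sometimes climbs, for unknown reasons.

Prepare all groups from three independent batches with matching water washes, and take triplicate readings. Add SDS portions boiled for 0, 10 and 30 minutes.

Your priority is to measure diameter, polydispersity and zeta potential in water after treatment. Look for clusters across several electron microscopy fields, especially if the distribution is broad.

Separately, assay lipid, protein and carbohydrate on the pelleted particles, keeping the supernatants apart. Calculate each loss as 1 − treated/untreated, using amounts per milligram of dry particles.

Then compare uptake at equal selenium doses against both measured composition and size. If both changed, you cannot credit the coating alone. Findings differ among laboratories, so let these checks decide your group labels.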